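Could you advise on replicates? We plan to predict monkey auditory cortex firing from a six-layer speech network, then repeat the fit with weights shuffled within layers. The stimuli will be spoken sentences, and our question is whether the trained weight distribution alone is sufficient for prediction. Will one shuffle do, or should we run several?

Your reference is a scrambled version of a working system, which misleads when it stands in for a system that never learned, because any damage gets counted as learning. Shuffled weights can lose stimulus information, probably through saturation, so measuring the benefit of training calls for default initialization, checked against a regression on the input.

You, however, are asking what the trained values can do without their arrangement. Shuffling isolates exactly that, and any information lost is part of your answer.

Go ahead, and run several independent shuffles, since one could be unrepresentative. Keep the lags and held-out sentences the same throughout, and report the mean and spread of the shuffled scores beside the intact network's.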